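Many processes give their best output at moderate drive, and give less when pushed. Feed bifidobacteria a milk oligosaccharide as their only sugar, and the final culture density can climb with concentration and then fall. At the customary 2%, a good grower may look mediocre. Nobody knows why.

In a mass spectrometer, peptides are broken by collisions so that their fragments can be measured. Certain short ones give the most signal at about half the customary energy, probably because harder collisions destroy useful fragments. These cases share a curve, whatever their mechanisms.

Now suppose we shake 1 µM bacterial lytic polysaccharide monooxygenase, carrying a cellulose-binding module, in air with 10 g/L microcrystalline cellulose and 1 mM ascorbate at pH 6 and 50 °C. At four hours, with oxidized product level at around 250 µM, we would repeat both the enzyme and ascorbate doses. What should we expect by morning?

We would be raising the drive without trying anything gentler, so we could overshoot. Ascorbate corresponds to the sugar or collision energy, and oxidized product to growth or signal. Each cleavage costs about one ascorbate, so the product accounts for only a quarter of our supply.

The analogy can't tell you what is left, but under these conditions usable ascorbate and cellulose can outlast the enzyme. Expect that the double addition may yield less than enzyme alone, probably because extra ascorbate generates damaging peroxide. Split the suspension and give portions 1 µM copper-loaded enzyme, 1 mM ascorbate, both or neither. Compare gains after 20 hours, and replenish ascorbate only if both together beat enzyme alone.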